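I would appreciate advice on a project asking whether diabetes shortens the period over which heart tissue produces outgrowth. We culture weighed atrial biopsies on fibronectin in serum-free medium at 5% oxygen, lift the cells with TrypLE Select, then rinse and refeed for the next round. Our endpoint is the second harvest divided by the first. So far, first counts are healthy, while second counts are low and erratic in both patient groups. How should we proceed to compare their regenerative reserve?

A comparison made now could report poor attachment to the dish as poor regenerative reserve. Your first harvest grows on fresh fibronectin, whereas your second grows on a surface that TrypLE has probably stripped. With no serum to replenish attachment proteins, both groups may yield little even while their tissue releases cells, which could hide a real difference.

Start with your existing dishes. Aggregates near the biopsies with bare plastic beyond them point toward failed adhesion, especially if time-lapse recordings show cells leaving the tissue and retreating.

Then build fibronectin replacement into every round for both groups. Aspirate the medium and rinse with calcium- and magnesium-free saline. Digest with 1× TrypLE Select at 37°C until the cells release, for no more than about seven or eight minutes. Dilute and collect them, and rinse again without moving the biopsies. Now comes the step your endpoint depends on: cover the surface and tissue with 10 µg/mL fibronectin in saline, about 5 mL per 100 mm dish, for 30 minutes at 37°C. Replace it with complete serum-free medium and incubate. Alternatively, put 10 µg/mL fibronectin directly into that medium.

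Confirm that cells advance outward, and harvest near confluence, recording the interval. Allow about a week, though two to five days may suffice if you maintain 5% oxygen and 37°C throughout handling.

Support for this remedy is thin, and not every serum-free setup shows the failure. Before the main comparison, split biopsies from several donors by mass among your present routine, recoating and supplemented medium. Compare viable cells per milligram and your harvest ratio, choose one procedure for all patients, and use the observed variation to plan recruitment.

Your existing first-harvest counts remain usable, since those cells grew before any digestion. Keep the existing ratios out of the diabetes analysis, because they cannot separate the condition of the tissue from that of the surface.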